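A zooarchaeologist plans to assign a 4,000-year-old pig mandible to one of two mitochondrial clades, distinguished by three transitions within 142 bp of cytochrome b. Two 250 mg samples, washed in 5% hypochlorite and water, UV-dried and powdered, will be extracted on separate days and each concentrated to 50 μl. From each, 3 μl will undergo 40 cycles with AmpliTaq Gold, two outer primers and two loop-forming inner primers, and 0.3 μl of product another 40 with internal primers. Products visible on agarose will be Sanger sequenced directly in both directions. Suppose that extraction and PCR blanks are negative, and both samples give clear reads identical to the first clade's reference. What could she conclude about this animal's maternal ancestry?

All three diagnostic differences are transitions, which deserves attention because cytosine deamination in ancient DNA produces apparent C-to-T and G-to-A changes. Eighty cycles with a non-proofreading polymerase will add some copying errors too. Could these have made one clade look like the other?

Direct Sanger sequencing reads the majority base across the whole product, so scattered errors disappear into the background. An error can dominate if amplification starts from very few molecules and the change is present in a template or arises in the first cycles. But a false assignment here would require changes at all three diagnostic sites, each to the other clade's base, with none elsewhere in the 142 bp. The same pattern would then have to arise again in a separate extract. That is far too unlikely to affect the conclusion. Troublesome damage would instead be expected to give mixed peaks, stray substitutions or disagreement between samples. Surface decontamination, negative blanks and extraction on separate days also support the sequence being the animal's own.

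She can therefore conclude with good confidence that this pig carried mitochondrial DNA of the first clade, and that its mother and her direct female line belonged to that lineage. Because mitochondria are maternally inherited, the assignment describes that one line of descent, rather than the sire or the animal's overall ancestry.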